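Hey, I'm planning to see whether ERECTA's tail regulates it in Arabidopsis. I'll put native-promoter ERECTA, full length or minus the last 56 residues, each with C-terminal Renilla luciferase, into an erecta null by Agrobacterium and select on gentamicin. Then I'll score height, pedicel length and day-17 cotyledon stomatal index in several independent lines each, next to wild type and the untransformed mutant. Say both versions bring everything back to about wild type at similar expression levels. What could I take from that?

The null is short, with stubby pedicels and altered stomatal development, so a truncation that seriously weakened ERECTA should rescue poorly. Excess protein could hide a weak receptor, but the native promoter, similar expression and several independent lines make that unlikely. Losing an inhibitory tail would push the other way, perhaps giving longer pedicels or fewer stomata, although a modest gain could go unseen if those responses plateau.

You could conclude that the last 56 residues aren't needed for ERECTA's function in stem elongation, pedicel elongation or cotyledon stomatal development. Any regulation they provide has little effect on those traits in your tagged lines under these conditions.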